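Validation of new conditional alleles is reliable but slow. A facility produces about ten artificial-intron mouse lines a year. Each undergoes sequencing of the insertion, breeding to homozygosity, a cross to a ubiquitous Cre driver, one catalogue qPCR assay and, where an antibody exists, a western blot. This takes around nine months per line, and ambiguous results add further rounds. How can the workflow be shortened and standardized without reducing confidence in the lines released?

I would move the main functional test into cells and run it alongside breeding. The biggest saving comes from dropping the routine ubiquitous Cre cross, and a better splicing assay should prevent most repeat rounds.

Start with fixed design rules. Choose an early coding exon shared by all relevant isoforms, check predicted splicing before and after recombination, and favour exons whose skipping would shift the reading frame. Losing just the portion downstream of the insertion should also cause a frameshift and early stop, because the cassette's donor can splice straight to the next exon, even before Cre. This varies between alleles and predictions can miss it, so test each line. Validate primers and antibodies while the founders are being made.

In N1 heterozygotes, sequence the locus from outside both homology arms and count donor copies by digital PCR. Grow ear fibroblasts from about three carriers and three wild types, then treat half of each culture with TAT-Cre or adenoviral Cre. This reveals recombination or splicing failures in three to four weeks, around the time the mice can breed.

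Replace the single catalogue assay with RT-PCR between exons flanking the host exon, sequencing of the products, and quantification of the correctly spliced message. Measure the junction between the host exon's downstream portion and the next exon alongside a distant junction, since total RNA abundance can look normal despite skipping or a successful knockout. Include a cycloheximide treatment, typically 100 µg/ml for four hours, to expose products removed by nonsense-mediated decay.

Keep one heterozygote intercross, because a wild-type allele can conceal a hypomorph. Compare three or four homozygotes with littermates in the relevant tissue, and repeat the Cre test in their cells. Without an antibody, use targeted mass spectrometry or a functional readout.

Set release criteria beforehand, such as a correct single insertion, uninduced expression within about 20% of wild type at both junctions, and over 90% loss of functional product after complete recombination. Record genotype ratios as litters accumulate. Reserve Cre crosses for genes not expressed in accessible cells or results still unclear after one repeat.

Run both workflows on the next two or three lines to check agreement. Expect to save roughly a generation where crosses currently run sequentially, and freeze sperm from verified N1 males as you go.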